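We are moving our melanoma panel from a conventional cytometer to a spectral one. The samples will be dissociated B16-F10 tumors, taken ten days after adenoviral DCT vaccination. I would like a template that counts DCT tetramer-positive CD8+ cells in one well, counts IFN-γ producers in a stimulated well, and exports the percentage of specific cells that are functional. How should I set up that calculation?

Best answer: Export the two counts as separate columns and leave out the percentage. In these tumors, tetramer detects fewer DCT-specific cells than IFN-γ staining does. Your formula would therefore give a flattering score to cells that are actually impaired. The likely reason is weak tetramer binding by sparse or low-affinity receptors, and you should expect the same gap on a spectral instrument.

Give each sample a tetramer well, a no-peptide well and a well with 1 µg/mL peptide. Incubate the latter two for five hours, with brefeldin A for the last four. Draw the template's gates wide enough for CD3-low and CD8-low cells, and subtract the unstimulated background. Even the IFN-γ column should not be headed "total."

Spend your extra channels on TNF-α and CD107a, and run blood and spleen alongside the tumors. Add a tenfold peptide series, scaled to each sample's 1 µg/mL response, and check that it levels off. For the template's functional output, use peptide sensitivity plus IFN-γ intensity, TNF-α positivity and CD107a positivity within the IFN-γ gate.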